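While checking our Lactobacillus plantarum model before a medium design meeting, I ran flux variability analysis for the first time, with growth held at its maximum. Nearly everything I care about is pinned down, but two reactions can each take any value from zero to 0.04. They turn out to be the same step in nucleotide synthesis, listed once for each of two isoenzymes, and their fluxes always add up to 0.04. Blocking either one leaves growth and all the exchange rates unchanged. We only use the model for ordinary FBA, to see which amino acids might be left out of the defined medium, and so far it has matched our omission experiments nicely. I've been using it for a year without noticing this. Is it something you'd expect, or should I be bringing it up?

Yes, that's expected, and there's no need to bring it up. The cell needs 0.04 through that step, and the model has no reason to prefer either isoenzyme, so every split is equally good. Ordinary FBA just returns one of them, which is why you never noticed.

Your amino acid omission predictions are unaffected, so carry on with the model as it is. If you ever report flux through that step, give the sum of the two reactions.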